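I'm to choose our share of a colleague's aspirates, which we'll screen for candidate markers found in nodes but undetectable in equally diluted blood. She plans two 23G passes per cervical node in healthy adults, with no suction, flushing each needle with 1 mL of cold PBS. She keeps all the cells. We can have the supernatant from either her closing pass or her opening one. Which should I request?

This is a choice between possible impurity and possible scarcity, in a specimen that is almost all diluent. Heavy dilution shrinks contaminants and targets alike, and while a control can reveal a contaminant, it cannot restore a target too faint to read. At roughly a hundredfold dilution, a clean but scant needle load would silently cost me candidates.

I'll request the first flush of the closing pass. Second passes can look bloodier, yet seem to give broader, more consistent profiles that blood doesn't explain. That rests on little data, and loosening by the earlier needle is only a guess.

I'll ask for it unpooled, spun at 400 g for five minutes and stored at −80°C, whatever its colour. Each donor's comparator will be a needleful of finger-prick blood, flushed with 1 mL and judged by the same detection rule.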